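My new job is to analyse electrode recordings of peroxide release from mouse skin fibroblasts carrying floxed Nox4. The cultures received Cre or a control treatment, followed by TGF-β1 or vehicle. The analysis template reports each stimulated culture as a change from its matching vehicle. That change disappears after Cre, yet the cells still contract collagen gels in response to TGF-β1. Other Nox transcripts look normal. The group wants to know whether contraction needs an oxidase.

Subtracting the matching vehicle discards the number I most need. With an electrode, just as with a dye, a vanished TGF-β increment can conceal higher resting production. NOX1 can provide that output after NOX4 is lost, its expression unchanged while their common subunit, p22phox, goes up.

I will calibrate the raw currents against peroxide standards, subtract only the cell-free blank, and calculate H₂O₂ / (mg protein × hours) for all four conditions. If the Cre cultures are high and flat, I should suspect a second source.

I will also immunoblot p22phox and the other NOX1 partners, because isoform transcripts cannot establish activity. Then I will use short-term Nox1 siRNA in the deleted cells, asking whether both peroxide release and induced contraction diminish. Separate and combined knockdowns in undeleted cells and another line will show whether any redundancy predates deletion.

Published experience is mixed, and p22phox's causal role remains a hypothesis, so I must test this in our fibroblasts. Preserved contraction suggests oxidase independence only once I have shown that output is low.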